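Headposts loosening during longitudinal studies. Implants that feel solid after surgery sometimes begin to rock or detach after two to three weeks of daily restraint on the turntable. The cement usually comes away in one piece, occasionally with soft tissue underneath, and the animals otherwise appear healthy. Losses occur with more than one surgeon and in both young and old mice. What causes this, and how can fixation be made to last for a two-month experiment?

The likeliest cause is a weak bond between cement and bone. Cement that comes off whole with tissue beneath suggests that periosteum or moisture was left on the skull, or that tissue grew in from the edges. Daily restraint then fatigues the remaining bond. Losses across surgeons and ages point to the shared protocol.

I would make these changes, in order of importance:

1. Prepare the bone thoroughly. Scrape off all periosteum, stop any bleeding, lightly score the surface, rinse and dry until matt. Keep eye ointment off the field.
2. Use an adhesive cement such as C&B Metabond or Super-Bond, with its etchant and fresh catalyst. Ordinary acrylic barely bonds to bone, so use it only on top. A light-cured dental adhesive with composite is a good alternative.
3. Cover a wide area, including both parietal bones and the interparietal. Cement only onto bone, and seal the skin margins with tissue adhesive to limit ingrowth.
4. Reduce the load. Keep the post short, align the clamp so that tightening does not twist it, and support the body in a snug tube. Allow a week of recovery, then habituate over three to five days.
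5. Prevent infection with aseptic technique and regular margin checks, and remove cage fittings that snag the post.

To tell the causes apart, examine the next failure under a microscope. A smooth underside over a fibrous layer suggests poor bonding or ingrowth. Pus, odour or soft, pitted bone suggests infection, which can occur in mice that look well. Bone fragments on the cement indicate overload or excessive thinning.

If losses continue, add two or three miniature screws, clear of the sutures and without piercing the dura. For a cohort you cannot afford to repeat, I would include them from the start.

Check for movement before every session. If a post rocks, stop restraining that mouse and consult your vet, since cementing over it traps tissue and rarely holds.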